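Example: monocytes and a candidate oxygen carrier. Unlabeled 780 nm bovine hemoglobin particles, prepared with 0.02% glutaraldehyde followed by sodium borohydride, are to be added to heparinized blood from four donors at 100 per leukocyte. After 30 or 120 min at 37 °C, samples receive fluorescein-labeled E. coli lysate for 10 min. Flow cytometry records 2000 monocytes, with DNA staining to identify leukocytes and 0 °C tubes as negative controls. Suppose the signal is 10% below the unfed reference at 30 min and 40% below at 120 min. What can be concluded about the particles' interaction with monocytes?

The particles reduce the monocytes' subsequent uptake of bacterial material, slightly after 30 min and substantially after 120 min. Provided the four donors broadly agree, the simplest reading is that monocytes progressively ingest the particles and have less capacity left for a second meal. The evidence for ingestion is indirect because the particles carry no label, and the percentages describe lost uptake of the probe, not the fraction of cells containing particles.

This reading is reasonable because 780 nm is well within the size range that monocytes engulf, and 100 particles per leukocyte is an ample load. Heparin also leaves the calcium and magnesium needed for phagocytosis available. A 10% drop alone could lie within assay variation, but its growth to 40% fits accumulation over time.

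One might wonder whether fluorescence from the particles or the blood distorts the comparison, since glutaraldehyde-treated protein can emit in the fluorescein channel. To matter, that emission would have to be a sizeable fraction of the bright signal from ingested labeled bacterial material. Here the glutaraldehyde concentration is low, and borohydride reduces the unsaturated linkages responsible for much of the fluorescence. Hemoglobin itself fluoresces very weakly in this channel. Background from the blood is shared by fed and unfed samples, and the 0 °C tubes show that background together with surface-bound probe. Any remaining particle fluorescence would raise the signal in the fed cells, making the measured drop slightly too small. It could not have created the drop, so it does not change the conclusion.

Monocytes therefore interact with this carrier in whole blood, most likely by phagocytosing it, and after two hours they retain about 60% of the reference uptake signal.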